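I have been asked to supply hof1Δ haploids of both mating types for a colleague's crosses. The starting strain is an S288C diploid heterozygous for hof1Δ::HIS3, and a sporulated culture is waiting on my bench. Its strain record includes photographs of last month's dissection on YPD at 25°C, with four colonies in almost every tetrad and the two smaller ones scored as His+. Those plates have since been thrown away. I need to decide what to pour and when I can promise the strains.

Most people would start with YPD at 25°C, the standard choice for a mutant that may be heat sensitive. Before doing the same, I should consider whether these spores can form colonies there. In W303, hof1Δ spores die on rich medium at that temperature, while most grow on synthetic glucose medium. For that strain I would dissect onto synthetic complete plates and keep the segregants on them. The warning sign would be tetrads with only two survivors, neither carrying the marker.

The photographs answer the question. This diploid is S288C, and it already gives four survivors on YPD, two of them mutant. Its ratio of mutant to wild-type colonies is close to one, so a different medium has essentially nothing to rescue. I will use YPD.

1. I will check the culture for four-spored asci and digest a sample with Zymolyase as usual.
2. I will dissect about a dozen tetrads onto YPD, which should provide several mutants of each mating type.
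3. I will incubate at 25°C, look on the third day, and wait until the smaller colonies are large enough to pick.
4. I will patch complete tetrads onto YPD and replicate them to plates lacking histidine, confirming that the marker segregates 2:2.
5. I will determine mating types with our tester strains and verify the deletion by colony PCR.
6. I will grow several independent mutants in liquid YPD at 25°C and freeze them promptly in glycerol. I will choose colonies of the usual mutant size, since an exceptionally large one might have a suppressor.

Our ordinary plates will do, so I can dissect today and tell my colleague to expect the strains in about two weeks.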